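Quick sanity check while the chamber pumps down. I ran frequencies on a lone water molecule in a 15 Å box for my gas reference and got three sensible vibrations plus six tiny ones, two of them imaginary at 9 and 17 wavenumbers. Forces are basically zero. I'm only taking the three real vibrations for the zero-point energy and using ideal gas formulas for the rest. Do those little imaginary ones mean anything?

No, imaginary modes that small are numerical noise, and your approach is right. Water has three vibrations, and the other six modes are translations and rotations that should have zero frequency. Finite displacements and the numerical grid push them slightly to either side of zero, so there is no need to rerun.

Your zero-point energy should be about 0.56 to 0.58 eV. In the ideal gas formulas, use a nonlinear geometry, zero spin and a symmetry number of 2, along with your intended water pressure.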